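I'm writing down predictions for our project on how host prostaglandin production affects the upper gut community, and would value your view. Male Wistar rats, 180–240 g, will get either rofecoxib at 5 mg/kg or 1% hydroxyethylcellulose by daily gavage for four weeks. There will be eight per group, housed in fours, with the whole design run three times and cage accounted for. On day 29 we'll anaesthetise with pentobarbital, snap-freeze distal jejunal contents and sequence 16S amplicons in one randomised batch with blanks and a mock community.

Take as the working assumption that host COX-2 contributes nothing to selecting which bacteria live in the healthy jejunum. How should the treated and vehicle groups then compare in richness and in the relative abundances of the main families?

Rofecoxib selectively inhibits COX-2 and at this dose largely spares COX-1, which supplies most of the prostaglandins that maintain healthy mucosa. It also lacks the acidic, irritant character of many conventional NSAIDs, so I wouldn't expect an injured gut to reshape the community. Your assumption removes the intended route through COX-2, which leaves me wondering whether the drug could act on the bacteria themselves.

For that to matter, enough would have to stay dissolved in the distal jejunum to slow some taxa relative to others. Each rat gets roughly 1 mg a day. Rofecoxib is poorly soluble in water, so the dissolved concentration should be at most of the order of tens of micromolar, and it is well absorbed as it travels down the gut. It would need to be a fairly potent antibacterial to work under those conditions, and there is no good reason to think it is one. I wouldn't change the prediction on that account.

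Both groups share the vehicle, gavage and anaesthetic, and your repeated runs and randomised sequencing deal with cage and batch effects. I would therefore write down similar richness and similar relative abundances of the main families, with Lactobacillaceae probably prominent in both. Individual rats and cages will differ, sometimes considerably, but those differences should not line up consistently with treatment across the three runs.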